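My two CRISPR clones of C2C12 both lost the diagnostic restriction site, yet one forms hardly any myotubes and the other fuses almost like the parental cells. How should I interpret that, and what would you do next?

Losing the site shows that both clones are edited, but either could still make functional protein. My first bet is that the fusing clone retains an in-frame allele. However, C2C12 subclones vary greatly in fusion anyway, so the poor fuser could equally be a cloning artefact.

Sequence the locus in both, ideally by amplicon sequencing because C2C12 is roughly tetraploid, and blot for the protein when it is normally expressed. If both are null, the gene is probably dispensable for fusion. If only the poor fuser is null, test rescue with the cDNA.

I'd also compare fresh edited pools from two independent guides against a non-targeting control, which avoids clonal variation. Use low-passage cells, switch to 2% horse serum at matched density, and score myosin heavy chain staining around day five.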